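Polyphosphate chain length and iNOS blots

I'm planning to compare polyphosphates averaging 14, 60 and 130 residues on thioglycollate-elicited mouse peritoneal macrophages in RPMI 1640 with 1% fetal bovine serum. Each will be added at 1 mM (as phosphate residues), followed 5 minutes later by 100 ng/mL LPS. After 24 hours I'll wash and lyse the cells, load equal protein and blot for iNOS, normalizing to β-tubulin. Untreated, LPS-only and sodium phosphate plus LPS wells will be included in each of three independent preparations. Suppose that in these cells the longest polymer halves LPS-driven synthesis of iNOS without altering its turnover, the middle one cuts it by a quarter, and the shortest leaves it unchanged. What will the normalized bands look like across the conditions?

Since you wash before lysis and normalize to tubulin, your blot reports iNOS per unit of surviving cell material. Resting macrophages contain very little iNOS, so almost everything present at 24 hours was made after LPS addition. With turnover unchanged, a sustained fractional cut in synthesis produces the same fractional cut in accumulated protein, whether or not it has reached steady state.

One thing to consider is whether a day with polyphosphate and LPS in low serum could kill cells and mimic suppression. Detached cells and debris are largely washed away, and equal loading corrects for a smaller harvest. To distort the ratios appreciably, a large share of the attached cells would have to retain tubulin while failing to make iNOS, or the strongest producers would have to die selectively. That is unlikely at this dose, which is only about 8 µM in chains for the longest polymer. Polyphosphate will bind some calcium and magnesium, but all three preparations supply the same number of residues, and the shortest leaves synthesis intact. Similar protein yields across wells would be further reassurance.

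Signal saturation could also compress the differences, particularly the 25% reduction. That requires exposures beyond the linear range, which are easily avoided for both iNOS and tubulin.

I would therefore expect an iNOS band near 130 kDa that is absent or barely visible in untreated cells and strong with LPS alone. Setting LPS alone to 1 within each preparation, sodium phosphate plus LPS should be about 1, since RPMI already contains over 5 mM phosphate. The 14-residue polymer should also give about 1, the 60-residue polymer about 0.75 and the 130-residue polymer about 0.5, with even tubulin bands near 50 to 55 kDa. The halving should be visible by eye, while the middle step may need densitometry.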